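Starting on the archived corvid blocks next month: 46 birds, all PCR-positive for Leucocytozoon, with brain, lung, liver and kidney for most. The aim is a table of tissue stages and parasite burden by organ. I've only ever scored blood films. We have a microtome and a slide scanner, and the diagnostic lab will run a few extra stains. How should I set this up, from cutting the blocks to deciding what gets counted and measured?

I'd screen everything with H&E, confirm with chromogenic in situ hybridization (CISH), and report parasites per mm² of tissue. Pilot five or six birds first to settle your definitions. Expect many negatives, since PCR can be detecting only circulating gametocytes.

Chill the blocks, trim sparingly and cut 3 to 4 µm sections onto charged slides, keeping one for H&E, the next for CISH and four spares. Ask the lab whether it can run a Leucocytozoon 18S rRNA probe, with positive and negative controls. If not, H&E will find megalomeronts but miss many small meronts, so send a subset out. Giemsa helps with merozoites, PAS with capsules and Perls with distinguishing iron from other pigment.

Scan at 40x and outline the tissue in QuPath, excluding folds and large empty spaces. Then score these separately:

- Meronts are usually tens of micrometres across and contain many nuclei or merozoites. Look particularly in hepatocytes and renal tubular epithelium.
- Megalomeronts often exceed 100 µm, with cytomeres, a capsule and a greatly enlarged host nucleus. Search the whole section for them. If further levels show no such nucleus, consider meronts packed inside a vessel, which look similar even with CISH. How often this happens is unknown. Stain a spare for smooth muscle actin, and if the wall labels and you see a cellular lining, luminal erythrocytes or branches, count and measure the body separately as an intravascular meront cluster. Otherwise, leave its stage undetermined.
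- Gametocytes sit in blood cells and also label with CISH. Grade them separately, or congested lung will look heavily parasitized.
- Uncertain objects get their own category, as nuclear debris easily mimics merozoites.

For each tissue stage, record two diameters, maturity, host cell and location, and grade nearby necrosis, haemorrhage and inflammation from 0 to 3. Count one section per organ so that large bodies aren't counted twice. If small meronts are too numerous, use about 20 systematically spaced fields. Have a pathologist check your first examples and a second reader score 10 to 20% blind.

For each organ and stage, tabulate birds positive out of birds examined, median density with range, and size. Record fixation history and autolysis too, because weak CISH signal in old blocks can pass for low burden, and check for Plasmodium and Haemoproteus coinfections before attributing stages on H&E alone.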